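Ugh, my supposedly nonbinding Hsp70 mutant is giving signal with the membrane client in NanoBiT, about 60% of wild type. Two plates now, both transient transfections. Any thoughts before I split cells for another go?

My first suspect is overexpression. Transient transfection can drive enough LgBiT and SmBiT together to give substantial signal without specific binding, especially with an aggregation-prone membrane client. So split the cells, but make the next plate a titration with a proper background control, because you don't yet know whether 60% is above the floor.

Hold the client low and take wild-type and mutant Hsp70 through roughly 50, 15, 5 and 1.5 ng per well of a 96-well plate, keeping total DNA constant with carrier. Alongside, titrate an unrelated cytosolic protein with the same tag, such as HaloTag, and read at 20 to 24 hours. If the mutant tracks that control and separates from wild type at low doses, it was background. Use the lower dose, or swap CMV for HSV-TK if you haven't already.

Next most likely is that the mutant simply expresses better. Blot parallel wells, or, if Hsp70 carries LgBiT, lyse them and add excess HiBiT peptide to measure it directly. Then compare signals at matched protein levels.

If it stays above background at matched, low expression, the association is probably real. A pocket mutation such as V438F weakens binding without necessarily abolishing it, and J proteins or other cochaperones can still bring the mutant close to the client. If yours is an ATPase mutant such as K71M, it still has an intact binding pocket and isn't a safe negative. In either case, try a construct lacking the substrate-binding domain. A client with its hydrophobic segment removed is a useful complementary control, although its localization will change too.

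If the window stays narrow, move the tag to the client's other end, provided that faces the cytosol, or switch to co-IP with ATP depleted by apyrase at lysis. Before transfecting, sequence the actual mutant prep if you haven't, since both plates could share one mixed-up tube.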